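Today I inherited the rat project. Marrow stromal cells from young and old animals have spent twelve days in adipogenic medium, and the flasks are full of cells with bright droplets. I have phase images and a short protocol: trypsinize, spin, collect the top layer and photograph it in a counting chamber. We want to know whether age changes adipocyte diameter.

Before I trust that top layer, I need to know where these cells go. Cultured adipocytes can sink or float, and nobody knows why cultures differ. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can produce floaters. With six-day OP9, though, I would expect every stage in the pellet, about 7–40 µm, with many cells beyond 35 µm. That evidence is qualitative and doesn't settle anything for rats. Skimming could leave me measuring only the fattiest cells.

For each age group, I'll save a mixed, unspun aliquot and spin the remainder gently. I'll search the surface, supernatant and pellet for nucleated, lipid-rich cells before discarding anything. Then I'll compare pellet counts and diameters with the aliquot, particularly above 30 µm. Missing cells may be higher in the tube, while free oil would suggest rupture.

Small cells also stain for lipid, so I'll score maturity from diameter and droplet appearance together. If we later need pure adipocytes, I'll collect and wash any floating layer, or sort gently by size if they sink or we want particular diameters.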